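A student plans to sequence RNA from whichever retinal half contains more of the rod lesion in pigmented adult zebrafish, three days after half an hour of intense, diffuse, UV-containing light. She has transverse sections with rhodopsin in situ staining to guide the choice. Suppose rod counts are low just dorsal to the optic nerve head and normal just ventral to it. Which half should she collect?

**1. Do the counts identify the half?**
No. The nerve lies ventral to centre, so damage dorsal to it can still belong to the ventral half.

**2. What should she measure?**
She should bisect the full retinal arc by length, mark where rhodopsin signal is reduced by at least 50%, and express the lesion's reach each way as a percentage of the half arc. Any cone subtype needs its own borders.

**3. What should she expect?**
After this exposure, the central rod band lies mostly ventral to the midpoint. She should plan to collect the ventral half, including its central edge.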